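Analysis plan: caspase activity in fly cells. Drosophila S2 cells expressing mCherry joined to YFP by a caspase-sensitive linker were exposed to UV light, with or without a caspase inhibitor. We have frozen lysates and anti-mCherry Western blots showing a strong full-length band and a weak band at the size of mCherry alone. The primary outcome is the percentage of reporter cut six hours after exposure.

Each band arises from protein that leaves the gel, stays on the membrane and binds antibody. Free mCherry can yield far less signal per molecule than its parent fusion, making cleavage appear roughly five to nine times lower than on a blot for the other half. We will therefore treat P/(P + U), with P the product signal and U the uncleaved signal, as a possible large underestimate.

1. We will probe the same lysates with anti-GFP, which detects YFP, and calculate each antibody's fraction separately. Disagreement will indicate bias. Agreement will count for less if the fragments are similar in size.
2. We will run equal amounts of fully digested and intact reporter beside the samples to obtain k = P(fully cleaved)/U(uncleaved). The primary outcome will be f = P/(P + kU).
3. We will confirm it by FRET loss, scaled between intact and fully digested controls.

Evidence for this bias is limited to one laboratory's conditions, so only our own k will be used. If these checks cannot be completed, we will report the product's share of signal and state that cleavage may be much higher.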